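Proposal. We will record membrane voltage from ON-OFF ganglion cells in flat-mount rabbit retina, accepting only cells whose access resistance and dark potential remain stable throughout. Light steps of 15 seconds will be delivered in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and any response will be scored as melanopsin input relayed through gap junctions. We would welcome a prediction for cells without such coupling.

Review. Most readers will worry that deteriorating recordings could imitate slow responses, but your stability criteria cover that. My concern is that the scoring equates a drug-treated pathway with an absent one. Inhibition often leaves a fraction working, and a sensitive readout can make that fraction look like a separate process. In cultured cells, for instance, an inhibitor that abolishes one growth factor's signal only partly blocks the same signal from another, possibly because the inhibited receptor still assists a neighbouring one.

Your inhibited pathway is the OFF bipolar input, and your sensitive readout is membrane voltage. Any surviving cone signal would inflate the count of coupled cells.

I would therefore not promise flat traces. In mouse flat mounts, your mixture can leave a modest hyperpolarization lasting the whole step, sometimes followed by a burst. The likely reason is incomplete block of GluK1 kainate receptors. The evidence is thin, other laboratories' results are mixed, and population spike recordings may show nothing, so rabbit needs its own check.

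Please add a final stage with 1 μM ACET, a GluK1 antagonist, and a time-matched control without it. Compare the last five seconds of each step with baseline, and look at offset separately. Uncoupled cells lacking melanopsin should then be nearly flat. Score as candidates only those with a slow depolarization that survives ACET.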